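A microbiologist naturally assumes that a flask of sterile medium accounts for background colour. Yet bacteria growing in brown wood extract can lighten it. The fading offsets their increasing cloudiness, so an optical reading understates growth.

Pharmacologists meet the reverse error when counting red fluorescent parasites inside cells. Some plant compounds add light, probably by lingering in the cells and fluorescing, so the treatment looks weaker than it is. In both cases, a changing background is booked to the target.

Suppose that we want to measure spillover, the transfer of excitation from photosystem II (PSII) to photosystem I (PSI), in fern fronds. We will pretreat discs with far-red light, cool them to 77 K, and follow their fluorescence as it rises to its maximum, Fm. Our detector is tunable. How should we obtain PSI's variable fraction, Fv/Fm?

Here the changing background would be PSII's own glow, which brightens just as spillover makes PSI brighten. Like the light from the plant compounds, it would inflate the reading. And whereas bacteria can be spun out to read the medium alone, the photosystems in a frond must be separated mathematically.

In flowering plants, PSII emission fades so gradually with wavelength that it outlives the PSI band. Fv/Fm is lowest, and PSI purest, around 750 nm, with contamination returning farther out. Ferns may differ, so scan before choosing.

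Measure R = Fv/Fm at 690 nm and at 10 nm intervals from 730 to 780, record the Fm spectrum, and detect PSI where R is smallest. Fit R = γR690 + (1 − γ)RI, where RI is pure PSI's ratio and γ = (a + bλ)/Fm is PSII's share at wavelength λ. If the fit follows the data, calculate spillover as (R/R690 − γ)/(1 − γ).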